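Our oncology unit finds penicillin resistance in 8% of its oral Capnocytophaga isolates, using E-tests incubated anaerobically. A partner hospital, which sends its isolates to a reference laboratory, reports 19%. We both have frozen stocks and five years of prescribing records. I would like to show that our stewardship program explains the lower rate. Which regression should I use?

Establish that the gap is real before modeling it. Gradient strips can read penicillin MICs too low in Capnocytophaga, plausibly by enough to create a difference this large, although the size of the bias is uncertain. Ask how the partner's isolates were tested, then put both collections on the same footing with agar dilution and one breakpoint. Above all, retest your susceptible isolates, because any missed resistance is among them. Then fit a logistic regression to the confirmed categories. If each hospital uses a different assay, regression cannot separate the assay from the hospital.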